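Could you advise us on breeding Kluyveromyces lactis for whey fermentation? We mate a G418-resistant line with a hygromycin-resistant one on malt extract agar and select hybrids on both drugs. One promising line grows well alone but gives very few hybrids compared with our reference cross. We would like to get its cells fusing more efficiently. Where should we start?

Check under the microscope whether its cells already fuse. Give one parent a cytoplasmic fluorescent label and score about 100 joined pairs for signal in both cells, piloting the timing with your reference cross. Divide the problem cross's fused fraction by the reference fraction to get F.

Your plates cannot answer this, because a hybrid has to form and then multiply before you see it. Even Cryptococcus deneoformans, which can form dikaryons, loses roughly two thirds to three quarters of its colonies when one parent lacks the nuclear fusion gene KAR5, despite normal cell fusion.

Next, plate both crosses together. For each, divide double-resistant colonies by drug-free colonies, correcting for dilution. The problem cross's frequency over the reference frequency is R.

If F is low, work on fusion. If F is near one, R/F approximates relative outgrowth, provided pairs form equally often. In that case, look for unfused nuclei and follow individual zygotes to see whether they produce colonies. The Cryptococcus ratio may not apply to your yeast, so choose plating densities from a dilution series.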